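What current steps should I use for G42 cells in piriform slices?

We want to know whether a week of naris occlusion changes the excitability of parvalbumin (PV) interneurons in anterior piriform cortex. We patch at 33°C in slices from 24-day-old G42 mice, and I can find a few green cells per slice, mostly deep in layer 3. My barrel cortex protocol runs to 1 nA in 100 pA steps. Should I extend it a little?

So few cells glow because G42 labels only a subset of interneurons, and that subset changes between regions. Sparse labeling can therefore mean a different cell type. Piriform G42 cells are not fast-spiking: expect strong adaptation, roughly 450 MΩ, 1 ms spikes and a 70 Hz maximum. Your first step could already exceed rheobase, so use 10 pA increments. These figures rest on limited evidence, so check them against green neocortical cells in the same slices. For your occlusion question, switch to PV-Cre and confirm the label with PV staining.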